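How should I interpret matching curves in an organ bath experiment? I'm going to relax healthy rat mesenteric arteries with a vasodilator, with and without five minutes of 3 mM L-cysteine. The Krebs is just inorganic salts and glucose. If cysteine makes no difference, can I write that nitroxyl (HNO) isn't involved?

Your Krebs has no metal chelator. Under those conditions, cysteine fails to inhibit even Angeli's salt, a known HNO source, in healthy rat mesenteric arteries, so matching curves alone would be inconclusive. EDTA brings that inhibition back. About 26 µM is a conventional first choice that may need adjusting.

Look for either lower potency or a lower maximum, both of which point towards HNO without proving it. Remake the buffer with EDTA, confirm that cysteine inhibits Angeli's salt in your own arteries, and then test your vasodilator.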